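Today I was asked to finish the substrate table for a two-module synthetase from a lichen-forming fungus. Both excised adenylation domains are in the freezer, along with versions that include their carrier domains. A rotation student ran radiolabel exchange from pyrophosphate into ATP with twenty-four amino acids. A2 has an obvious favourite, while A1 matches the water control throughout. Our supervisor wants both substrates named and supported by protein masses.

What does the A1 row actually tell me? It says no detectable label returned to ATP. That might mean bad protein or an incomplete panel, but it might equally come from a healthy domain whose adenylation is effectively one-way. Hydroxylamine trapping asks only whether adenylate is made, so that comes before any cloning or shopping. A2 can skip it.

First, I will retest all twenty-four amino acids, as fungal sequence predictions are too unreliable to narrow the field. The mixture is 5 mM amino acid, 10 µM A1, 10 mM ATP, 15 mM MgCl₂, 75 mM Tris and 150 mM hydroxylamine, with everything at pH 8. I need 300 µL per reaction, kept at 30 °C for 16 hours, plus individual no-enzyme blanks and a no-amino-acid control.

Next morning I will double the volume with 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin the tubes, and record supernatant absorbance at 540 nm. The colour comes from iron binding hydroxamates, so any substrate already containing that group goes to mass spectrometry.

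After blank subtraction, I will calculate 100 × net signal / highest net signal. The best substrate becomes my working answer if it stands clear of the control. A close finish calls for initial rates.

For the masses, both carrier constructs must be phosphopantetheinylated. My instinct is to flood them with substrate, but some domains then attach several residues, giving n × (amino acid mass − 18.01 Da) where I expect one unit. I will incubate with magnesium and about two equivalents apiece of amino acid and ATP. Then I will compare with the product, allowing for repeated use of a domain.

Precedent is slim, and a hit would not prove irreversibility, given trapping's extra enzyme and time. If A1 stays blank, I will turn to the panel, its folding and its boundaries.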